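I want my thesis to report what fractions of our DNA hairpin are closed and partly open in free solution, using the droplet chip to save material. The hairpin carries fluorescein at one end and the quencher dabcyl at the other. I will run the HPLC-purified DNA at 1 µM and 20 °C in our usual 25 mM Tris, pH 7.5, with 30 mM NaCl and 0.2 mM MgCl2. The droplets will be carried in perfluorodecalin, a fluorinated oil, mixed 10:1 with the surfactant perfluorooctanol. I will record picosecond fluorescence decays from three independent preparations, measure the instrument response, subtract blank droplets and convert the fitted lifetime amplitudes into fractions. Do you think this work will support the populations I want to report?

A lifetime amplitude counts molecules that emit, so does every hairpin get counted? In a closed stem, fluorescein and dabcyl sit close enough to form a ground-state complex that is essentially dark. Such molecules contribute almost no decay, and measuring the instrument response cannot recover them. If 90% were dark and the remainder split equally between two lifetimes, the fit would report half and half for species that each make up 5%. Three preparations would reproduce that error nicely. A little DNA lacking active quencher, even after HPLC, would likewise loom large and resemble opened hairpin.

Would the droplets represent free solution? Taking a diameter of 50 µm for illustration, a droplet at 1 µM holds about forty million molecules and offers roughly 200 square nanometres of surface for each. That is room for all of them, and diffusion brings them there within seconds. DNA's charge favours the water, but perfluorooctanol provides no thick protective layer, and the hydrophobic dabcyl could adsorb. That might open stems or alter lifetimes, mimicking a partly open state. Blank droplets contain no hairpin and cannot reveal it. I am unsure how large this effect would be, but cannot dismiss it.

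Is the buffer a problem? Fluorescein is mostly in its bright form at pH 7.5. The modest salt affects stem stability, but that simply defines the conditions being reported, and it also discourages pairing between strands at this concentration.

As planned, I doubt the work will support those fractions, chiefly because closed molecules are likely to be undercounted. I would make the thesis measurement in a small-volume cuvette, using droplets only if their decays and brightness match it. I would also measure a fluorescein-only hairpin at matched concentration and identical settings, so that the missing unnormalised amplitude estimates the dark population. Until then, the numbers should be described as lifetime fractions of the emitting molecules in droplets.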